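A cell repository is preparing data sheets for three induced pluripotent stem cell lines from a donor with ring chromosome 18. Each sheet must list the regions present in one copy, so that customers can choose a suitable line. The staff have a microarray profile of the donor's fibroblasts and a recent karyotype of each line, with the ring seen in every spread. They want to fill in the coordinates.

Sister chromatid exchange can interlock rings or join them into one with two centromeres. Division breaks these, and shortened products can still look like rings. Neither karyotypes nor stable fibroblasts therefore establish what was banked.

Run a SNP copy-number array on each line at its banked passage. If a fraction f of cells lacks one copy of a segment, mean copy number is C = f + 2(1 − f) = 2 − f. The array reports L = log2(C/2), so C = 2 × 2^L. Calibrate against regions of known copy number, list segments as single-copy where C matches 1 within noise, and report intermediate values as mosaic.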